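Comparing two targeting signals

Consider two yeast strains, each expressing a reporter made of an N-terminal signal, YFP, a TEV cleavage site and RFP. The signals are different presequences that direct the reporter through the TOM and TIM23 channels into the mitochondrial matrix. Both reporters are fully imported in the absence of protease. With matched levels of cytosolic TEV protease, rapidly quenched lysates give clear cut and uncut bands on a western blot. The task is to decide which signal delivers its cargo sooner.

Divide the signal from reporter uncut at the TEV site by the total of cut and uncut signal in each lane, and rank the higher fraction as faster. This reading fails when cleavage continues after import, as it probably does in peroxisomes, which admit folded cargo with bound partners and may therefore admit the protease. Here the destination is the mitochondrial matrix. Cargo unfolds to pass through TOM and TIM23, shedding any bound protease, so imported reporter is protected. The blot answers the question, provided its bands lie within the linear range of detection.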